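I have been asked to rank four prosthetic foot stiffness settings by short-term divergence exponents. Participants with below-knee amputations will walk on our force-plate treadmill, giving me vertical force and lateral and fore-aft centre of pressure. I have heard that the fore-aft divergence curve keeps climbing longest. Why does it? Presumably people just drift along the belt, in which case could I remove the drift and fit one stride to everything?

I should separate the effect from my explanation. In healthy adults at preferred treadmill speed, the rapid rise ends at around 0.5–0.75 stride for vertical force, 1.5–2 strides for lateral centre of pressure, and later for fore-aft. One stride includes the bend in the first curve and covers only part of the rise in the other two.

Drift might lengthen the fore-aft rise, but I was treating a suggestion as settled. The signals' different embedding delays could also be responsible. I therefore cannot count on drift removal to align the curves. Nor can I assume that prosthesis users on our treadmill share those timings. Since slope depends strongly on window, my ranking could too.

Here is my procedure.

1. I will take a few participants at all four settings, using 150 unfiltered strides resampled to 200 points per stride.
2. I will embed each signal in five dimensions, with its delay at its own first mutual information minimum.
3. I will plot mean log divergence until each curve levels off.
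4. I will overlay fits over one step, one stride and 10–90% of the maximum. Units move a log curve up or down, so my provisional definition uses the starting value S and maximum M, fitting between the first crossings of S + 0.1(M − S) and S + 0.9(M − S). I will report this and the curve length.
5. I will lengthen and shorten the fixed windows modestly. One survives only if it remains inside all three rapid rises and its slopes hardly change.

The 10–90% fit gives me a practical way to follow each rise, though I have no grounds to call it more reliable. If neither fixed window survives, I will rank the settings with it, rank them again over one stride, and recommend a setting outright only if it leads both times.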